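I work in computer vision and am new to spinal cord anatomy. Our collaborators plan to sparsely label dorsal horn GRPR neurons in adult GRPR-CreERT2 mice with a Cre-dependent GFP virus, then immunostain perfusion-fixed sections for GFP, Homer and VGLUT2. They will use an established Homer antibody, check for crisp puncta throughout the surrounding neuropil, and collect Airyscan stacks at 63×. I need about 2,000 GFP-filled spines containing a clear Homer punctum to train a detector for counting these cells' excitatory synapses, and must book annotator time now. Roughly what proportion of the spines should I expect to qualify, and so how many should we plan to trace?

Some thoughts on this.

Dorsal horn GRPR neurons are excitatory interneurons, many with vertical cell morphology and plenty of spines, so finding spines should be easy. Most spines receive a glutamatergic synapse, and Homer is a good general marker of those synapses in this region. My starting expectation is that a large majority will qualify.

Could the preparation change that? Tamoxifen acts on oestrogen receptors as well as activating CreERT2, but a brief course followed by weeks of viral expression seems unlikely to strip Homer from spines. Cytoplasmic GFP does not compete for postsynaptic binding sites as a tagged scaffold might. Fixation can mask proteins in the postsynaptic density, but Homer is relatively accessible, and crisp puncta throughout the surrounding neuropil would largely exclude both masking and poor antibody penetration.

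But whose puncta are those? Nearly all belong to other neurons, so the check would pass even if GRPR synapses held very little Homer. My starting expectation borrows a regional average for one cell type.

Nothing in the protocol reveals whether that is safe, but limited experimental evidence on these cells indicates that it is not. Many excitatory synapses on GRPR neurons stain very weakly for Homer, and their spines often have no detectable punctum beside brightly stained neighbours. The cause is unknown and the fraction is not established. A detector trained on the clear examples would therefore substantially undercount these cells' synapses.

I would ask your collaborators to co-inject a Cre-dependent PSD95-tagRFP virus with the GFP virus. Workable starting doses are about 5 × 10⁹ and 2.6 × 10⁸ genome copies respectively per 300 nl, with tamoxifen four to five days later and perfusion at about 18 days. Train on tagRFP puncta, using only dendrites that express both constructs, where most spines should qualify. Because extra PSD95 can alter synapses, compare spine density with GFP-only cells.

For booking, do not count on a large majority being clearly Homer-positive. If a third to a half qualified, which is purely a budgeting guess, you would need 4,000 to 6,000 spines. Reserve that much, and release time once the tagged tissue shows its yield.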